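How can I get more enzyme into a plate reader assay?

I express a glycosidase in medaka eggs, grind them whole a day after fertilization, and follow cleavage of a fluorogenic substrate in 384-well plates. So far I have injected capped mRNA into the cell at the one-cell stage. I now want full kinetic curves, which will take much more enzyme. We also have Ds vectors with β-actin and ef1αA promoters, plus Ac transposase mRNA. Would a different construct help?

Best answer: Yes, provided you also move the needle. Inject the ef1αA Ds plasmid (10 ng/µL) with Ac mRNA (100 ng/µL) into the yolk, giving each one-cell egg 2–4 nL. Expect around 3.5 times the lysate activity of cytoplasmic delivery, since grinding whole eggs also recovers enzyme made outside the embryo.

Either change alone achieves little. Your three constructs perform similarly in cytoplasm, and only ef1αA improves much in yolk. Inject a quarter more eggs to cover the lower survival, and confirm the gain with your glycosidase, because the evidence comes from one reporter.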